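Dear student,

Deleting yeast's FLO11 adhesin gene is supposed to show what a smooth colony shape does to gene expression. But it alters many genes that another, equally smooth mutant leaves alone, possibly through feedback signalling. Shape ends up looking far too influential.

Washing fixed brain in detergent is supposed to show how much MRI contrast comes from lipids. It probably overstates that too, because the tissue also swells and can lose iron. The mechanisms are unrelated, but each tool changes more than its user is counting. Now to your project.

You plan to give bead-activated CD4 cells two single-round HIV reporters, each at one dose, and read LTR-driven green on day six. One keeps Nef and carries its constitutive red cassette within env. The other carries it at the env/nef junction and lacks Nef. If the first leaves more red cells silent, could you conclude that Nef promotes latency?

Your comparison also contains an uncounted change. Nef would get the credit, as smoothness and lipid do, while the cassette has moved as well. Within env it lies between the tat/rev coding exons, where it can starve the reporter of Tat and Rev. That alone could make the Nef-bearing construct look more latent.

Measure latency with the cassette downstream of the second exons, despite the cost in Nef, and test Nef separately with the cassette position fixed. The intronic defect hasn't appeared in everyone's hands, so transfect both reporters and their parent, and check spliced tat/rev RNA against gag. Replace your single dose with a series, too. The silent fraction shrinks as inoculum grows, so compare constructs only where their total infection overlaps.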